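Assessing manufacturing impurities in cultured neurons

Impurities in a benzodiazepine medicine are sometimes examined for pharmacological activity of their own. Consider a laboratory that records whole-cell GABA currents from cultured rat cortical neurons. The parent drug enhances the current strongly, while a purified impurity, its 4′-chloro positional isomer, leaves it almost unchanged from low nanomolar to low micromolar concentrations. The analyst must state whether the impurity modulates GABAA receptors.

The position of the chlorine is the warning sign. Compounds with a 4′ halogen on the pendant phenyl ring may potentiate through the classical site while inhibiting elsewhere, leaving little net change. Blocking the classical site can expose a loss of roughly a third of the current.

Record the impurity from 1 to 3000 nM, both alone and in 3 µM flumazenil. Keep GABA near EC10, pre-apply the drugs, and verify that flumazenil eliminates the effect of diazepam. Express the first curve relative to GABA alone and the second relative to GABA plus flumazenil. Correct both against time-matched controls, because rundown also shrinks currents.

Inhibition is credible when it deepens with concentration and, over four or more independent experiments, the plateau's confidence interval excludes 1. If it appears only under flumazenil, it is consistent with opposing actions. Two flat curves mean no detectable modulation, although silent binding remains possible.

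Masking rests on sparse evidence from one subtype, whereas neurons contain many. Check it in recombinant receptors lacking the benzodiazepine site, which the impurity alone should inhibit.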